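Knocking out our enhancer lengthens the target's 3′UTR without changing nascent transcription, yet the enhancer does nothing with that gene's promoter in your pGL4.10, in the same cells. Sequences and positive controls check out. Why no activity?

Your enhancer probably improves cleavage at a weak proximal poly(A) site rather than transcription. pGL4.10's strong SV40 late site already processes nearly every transcript, so it would miss that activity.

1. Replace the SV40 cassette with about 100 bp spanning your proximal site and its upstream and downstream elements, since a full 3′UTR adds stability effects. Keep the native promoter, since the effect may depend on it.

2. Transfect equimolar SV40 and proximal constructs, with and without the enhancer. The proximal fold change divided by the SV40 fold change estimates the processing effect. Report both, since falling SV40 output inflates the ratio.

3. Confirm reduced read-through by random-primed RT-qPCR downstream of the site versus within luciferase, using linearized plasmids, DNase treatment and no-RT controls. Check that reporter stability and start sites are unchanged, and map cleavage by 3′RACE.

4. If nothing shifts, try an integrated reporter, and compare isoform half-lives in knockout and wild-type cells to test for altered stability.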